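Fifteen minutes in 100 µg/ml cycloheximide can preserve a regulatory protein's association with ribosomes. An hour at twice that dose can sharply reduce the signal, probably because the cells shut down translation initiation. The intended preservative changes what is being preserved.

Plasmid delivery into primary vascular cells has a related difficulty. Expression is often weak, and extra DNA helps unreliably, probably because the cells sense it as foreign and suppress it. In both procedures, pushing harder can fail because the cells push back.

**Exercise**

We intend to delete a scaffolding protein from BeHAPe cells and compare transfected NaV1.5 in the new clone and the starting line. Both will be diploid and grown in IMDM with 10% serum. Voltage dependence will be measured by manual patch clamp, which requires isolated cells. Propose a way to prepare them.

**Solution**

Separation is another preliminary that living cells may react against, at the expense of the function being tested. Pipetting force stands where drug or DNA dose stood, and sealing is the output at risk. Failed recordings might wrongly be attributed to the deletion. Vascular cells can be helped with an inhibitor, but none is established here, so we must limit the stimulus.

BeHAPe cells respond to shear, and also to fresh medium, with blebs that can prevent seals. The new clone probably inherits this, which a pilot inspection should establish. Treat both lines alike. Make conditioned medium by keeping confluent cells for a further week and filtering at 0.22 µm. Lift with Versene on the eve of recording, resuspend in that medium, and pass through 10 µm mesh with minimal pipetting. Plate thinly in conditioned medium, and limit each dish to about 30 minutes in bath.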